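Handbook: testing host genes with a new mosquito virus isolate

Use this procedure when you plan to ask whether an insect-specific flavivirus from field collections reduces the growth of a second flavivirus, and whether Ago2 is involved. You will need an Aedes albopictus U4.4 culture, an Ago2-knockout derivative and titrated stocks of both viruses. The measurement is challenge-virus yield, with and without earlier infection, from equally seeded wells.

1. Test the isolate alone first, in triplicate, beside uninfected wells of each line. Binjari virus cuts viability by more than half in C6/36 and Ago2-knockout Aag2 cells. Such damage is established only for that virus and one derivative in those lines, so your pairing needs its own check.

2. Perform microscopy and MTT assays on the intended challenge and harvest days. Express viability relative to each line's uninfected control. Seeding counts and challenge-only wells cannot reveal harm done by the isolate.

3. Reject the genotype comparison if the knockout suffers clearly more, or both lines suffer badly. Damaged cells probably yield less challenge virus, which can pass for exclusion. The check flags confounding but leaves the cause of suppression unknown.

4. If both stay comparably healthy, confirm viability under double infection and compare intracellular loads of the isolate. Later damage or unequal loads would also confound the result.

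5. Judge whether Ago2 is needed only when every check passes. In all other cases, quantify exclusion in the RNAi-competent parent and record the gene's role as not yet determined.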